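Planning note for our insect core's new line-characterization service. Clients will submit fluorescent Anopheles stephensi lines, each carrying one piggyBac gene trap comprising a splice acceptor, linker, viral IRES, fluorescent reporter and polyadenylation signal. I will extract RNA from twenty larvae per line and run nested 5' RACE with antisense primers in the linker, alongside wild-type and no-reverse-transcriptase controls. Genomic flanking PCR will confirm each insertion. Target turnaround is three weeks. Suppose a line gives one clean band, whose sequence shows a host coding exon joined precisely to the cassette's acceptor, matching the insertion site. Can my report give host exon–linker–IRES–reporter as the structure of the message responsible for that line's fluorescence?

I need to work out how much of the message this band actually shows. Genomic contamination cannot readily explain a precise exon-to-acceptor junction, and the no-reverse-transcriptase control covers it anyway. Mispriming or a PCR chimera is implausible when the exon matches an independently mapped insertion. With one insertion per line, there is also no second copy to supply the fluorescence. So I can trust that the host exon splices to the intended acceptor.

But 5' RACE reads upstream from its primers, and mine sit in the linker. Everything downstream, including the IRES and reporter, would be inferred from the plasmid map. Any message lacking the linker is invisible, so one clean band says nothing about competing forms, and nested PCR can make a rare transcript look convincing.

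Could an invisible form be the one that glows? Viral IRES activity depends strongly on the host, and commonly used mammalian viral elements often work poorly in insects. I have no stated evidence that this one works in Anopheles. Meanwhile, the host donor could splice to a cryptic acceptor near the start of the reporter, removing both linker and IRES and allowing ordinary cap-dependent translation. If the IRES is weak, choosing fluorescent lines would enrich for exactly those events. The intended transcript could then be present but silent, and my band, controls and flanking PCR would all look the same.

Any message encoding the fluorescent protein must contain the reporter sequence, so priming there removes this blind spot. New primers should fit within three weeks, although a long, structured IRES may disadvantage the full-length product in RACE.

On the linker data alone, I can report only the splice junction, because the risk of naming the wrong message is real. I will move the reverse transcription and nested primers into the reporter and sequence all products, with one host-exon-to-reporter RT-PCR to check for the full-length form. The report will list the reporter-containing structures found, leaving the source of fluorescence open if several could encode it.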